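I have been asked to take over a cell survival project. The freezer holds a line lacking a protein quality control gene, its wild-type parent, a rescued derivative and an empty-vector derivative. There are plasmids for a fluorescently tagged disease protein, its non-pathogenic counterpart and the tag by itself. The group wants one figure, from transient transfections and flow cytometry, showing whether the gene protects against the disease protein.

My instinct is to set the tag or the harmless variant to 100%. But are they harmless in these cells? A line that handles protein badly might die from any overexpression. Its denominator would drop along with its numerator, the ratio would drift towards one, and I would underestimate both the defect and the rescue. I need a baseline with no transfected protein in it.

First, then, I will plate four conditions per line: reagent without DNA and each of the three plasmids. I want all four lines. I should look up whether that empty vector expresses GFP, since a knockout can tolerate the tag before such a transduction and become sensitive afterwards. Each derivative needs its own check.

Second, I will measure dye exclusion, with one reading at 48 hours. I will take the viable fraction, V, from tag-positive cells, dropping that gate for the no-DNA wells. Those populations differ, so I will also make sure my conclusion survives identical gating.

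Third comes the calculation everything depends on: V(construct) / V(reagent only), within each line, with both controls treated as things that might be toxic. I will read the raw reagent values as well, in case the reagent harms the lines unequally.

Fourth, I can choose the figure's denominator. If the tag comes out near one throughout, I can use it and gain better-matched populations. Otherwise, reagent stays, and the controls get their own bars.

Fifth, I will split the total: V(test) / V(reagent) = [V(test) / V(tag)] × [V(tag) / V(reagent)]. Matching ratios against the tag cannot justify writing "no effect" until I have looked at that last term.

What could I then claim? Rescue of control toxicity would suggest protection from expression stress generally. To implicate the mutation, I need the two variants to differ. The evidence behind my worry is slim, covering one gene in immortalised fibroblasts without separating GFP from transduction itself, so I will measure the effect before assuming it.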